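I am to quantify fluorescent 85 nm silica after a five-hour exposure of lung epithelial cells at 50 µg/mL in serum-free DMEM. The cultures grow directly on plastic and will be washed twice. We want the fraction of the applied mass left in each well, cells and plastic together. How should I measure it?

My first thought is that these units can pile together, and a method that counts objects would score each pile once. Without serum, even silica that looks dispersed in suspension can agglomerate on cells, saturating STED detectors and frustrating segmentation. For particle counts, I would need serum and pilot images.

But the quantity requested is mass per well. A clump contains as much silicon as its members do separately, and anything stuck outside the cells belongs in this total. If clumping increases retention, that is part of the answer.

I will keep the medium as planned, digest each well's entire contents, measure silicon against standards and unexposed wells, and divide by the amount applied.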